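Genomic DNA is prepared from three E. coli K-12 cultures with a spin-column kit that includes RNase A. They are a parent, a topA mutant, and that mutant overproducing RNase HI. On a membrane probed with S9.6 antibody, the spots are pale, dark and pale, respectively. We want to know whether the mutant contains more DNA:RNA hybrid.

S9.6 also binds double-stranded RNA, which can survive RNase A. Each spot is therefore S = H + D + B, the sum of hybrid, double-stranded RNA and background signals. Because D can rise in the mutant and fall with RNase HI overproduction, rescue cannot identify H.

Remove the terms in turn. Digest two equal portions of each preparation with RNase III, eliminating D, and include RNase H in the second. Then S1 = H + B and S2 = B, so H = S1 − S2. Confirm that S2 is nearly blank, and compare strains on that difference.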